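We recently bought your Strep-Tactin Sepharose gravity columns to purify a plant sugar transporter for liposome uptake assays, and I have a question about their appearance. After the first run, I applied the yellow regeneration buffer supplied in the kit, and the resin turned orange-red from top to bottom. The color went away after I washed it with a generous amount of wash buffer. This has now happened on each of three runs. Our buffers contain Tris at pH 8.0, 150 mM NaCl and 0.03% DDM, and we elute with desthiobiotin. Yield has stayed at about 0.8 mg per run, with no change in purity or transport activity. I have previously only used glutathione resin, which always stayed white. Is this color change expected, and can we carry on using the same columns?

Yes, the color change is expected, and you can keep using the same columns. The yellow regeneration buffer contains HABA, a dye that displaces desthiobiotin and turns orange-red when it binds Strep-Tactin. An even color from top to bottom shows that regeneration is complete, and washing the dye out frees the sites for your next sample. Your buffer, including the DDM, is compatible with the resin.

The usual routine is three washes of five column volumes of regeneration buffer, followed by wash buffer until the resin is white. If the color is slow to clear, 100 mM Tris base at about pH 10.5 removes it faster, after which you should return the column promptly to pH 8.0. You can save DDM by adding it only for the equilibration before loading. Store the columns in wash buffer at 4 °C, without letting them dry out.

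The color is also a handy check on capacity. Replace a column when the red becomes noticeably paler and your yield falls. Biotin in extracts or culture medium can cause this over time and can be blocked with avidin before loading, but your steady 0.8 mg gives you no reason to change anything.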